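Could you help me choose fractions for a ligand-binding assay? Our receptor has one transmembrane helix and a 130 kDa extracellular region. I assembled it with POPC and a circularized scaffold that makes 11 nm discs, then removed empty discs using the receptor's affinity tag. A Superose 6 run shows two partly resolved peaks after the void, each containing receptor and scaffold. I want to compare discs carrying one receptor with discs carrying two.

Elution volume reports a particle's hydrodynamic size, so what matters is whether another receptor makes the whole particle larger. A circularized belt has a fixed perimeter, and each added protein replaces lipid. When a wide protein with little bulk outside the membrane crowds that belt, two-copy discs can be more compact and elute later, even with one-copy discs from a smaller scaffold.

Your receptor crosses the membrane with just one helix. Its footprint of roughly 1 to 1.5 nm² displaces only a handful of the approximately 200 lipids, while each copy adds 130 kDa outside the bilayer. The usual reading therefore applies.

1. Assign the earlier peak to two receptors and the later peak to one.
2. Pool them separately, leaving out the overlapping fractions.
3. Rerun a little of each to check that it remains a single peak.
4. Confirm the loading by gel densitometry against known amounts of both proteins. Each disc has two scaffolds, so expect receptor-to-scaffold molar ratios near 1 and 0.5, respectively.

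Then go ahead with your binding assay.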